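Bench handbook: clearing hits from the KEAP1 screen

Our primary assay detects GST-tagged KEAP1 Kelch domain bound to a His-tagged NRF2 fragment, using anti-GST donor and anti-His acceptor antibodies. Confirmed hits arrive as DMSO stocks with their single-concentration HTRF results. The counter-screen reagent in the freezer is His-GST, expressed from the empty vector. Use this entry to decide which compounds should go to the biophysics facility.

Reject compounds that inhibit this counter-screen at concentrations comparable to those active in the primary assay.

1. Confirm the identity of the control protein. A control made by putting both tags on the target can respond to real binders, so its hits must be held until tested against tags alone. Our empty-vector product contains no KEAP1, NRF2 or related protein. That concern is therefore absent, and ordinary rejection is appropriate.

2. Titrate His-GST to give roughly the primary assay's signal. Keep the antibodies, buffer and DMSO concentration the same, so that interference has a similar chance to appear in each assay.

3. Run each compound as a dose response in both assays, with vehicle and background wells on every plate. Full curves show whether interference occurs at the concentrations responsible for the hit.

4. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm. Then calculate percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Use each assay's own reference wells to put the curves on a common scale.

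5. Inspect the 620 nm readings separately. A fluorescent or light-absorbing compound can change the ratio without affecting any protein interaction.

6. Remove compounds with comparable potency in the two assays. An effect on the tags or the readout is enough to explain their primary activity, and no further control is needed to make this decision.

7. Send compounds that spare His-GST for SPR or thermophoresis against the Kelch domain without GST. Passing the counter-screen does not tell you which partner, if either, a compound binds.

8. Check disruption of the native complex by co-immunoprecipitation, normalising to recovered bait so that poor recovery is not mistaken for inhibition. Then measure pathway activity in cells, since binding to purified protein does not guarantee a cellular effect.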